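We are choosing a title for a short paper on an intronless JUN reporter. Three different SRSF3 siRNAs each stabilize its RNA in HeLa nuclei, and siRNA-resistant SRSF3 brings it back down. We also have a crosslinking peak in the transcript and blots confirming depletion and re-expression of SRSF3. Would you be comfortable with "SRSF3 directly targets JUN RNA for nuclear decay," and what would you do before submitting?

Results like yours can arise in two ways: bound SRSF3 recruits decay factors, or its knockdown removes those factors. In HeLa, SRSF3 depletion lowers the exosome adaptor NEXT. Every effective siRNA could cause that loss and rescue could reverse it, so neither control separates the routes, and neither does binding. Before submitting, blot control, knockdown and rescue samples for the NEXT proteins RBM7, ZCCHC8 and MTR4 against serially diluted control lysate. If they track SRSF3, change the title to "SRSF3 promotes JUN reporter turnover" and discuss NEXT loss explicitly.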